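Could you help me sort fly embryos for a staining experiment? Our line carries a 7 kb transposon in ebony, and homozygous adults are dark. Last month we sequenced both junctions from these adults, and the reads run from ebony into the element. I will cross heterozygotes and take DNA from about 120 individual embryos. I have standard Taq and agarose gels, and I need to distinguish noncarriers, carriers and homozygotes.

A standard three-primer PCR suits this line. Such assays become unreliable when the insertion site is taken from a record and never confirmed. With e^1, for example, dark homozygotes can give a wild-type-sized product across the annotated exon 2 site, which makes the deletion allele e^11 easier to genotype. Experience with e^1 is mixed, and anyone using it should test their own flies. Your junction reads already place the element in the stock you are crossing, so you can go ahead.

1. Using your reads, put a forward primer about 200 bp upstream of the insertion and a reverse primer about 450 bp downstream. Together they will give about 650 bp from the uninterrupted chromosome.

2. Put a third primer about 150 bp inside the upstream end of the element, pointing toward the forward primer. That pair will give a junction product of about 350 bp. Match the melting temperatures of all three primers.

3. Use an extension time of about 45 seconds. This is enough for both diagnostic products, but too short for standard Taq to cross the whole element.

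4. Include wild-type, heterozygous and homozygous controls, along with a tube containing no DNA. Prepare the heterozygous control by your single-embryo method, and adjust the primer ratio if the shorter band overwhelms the longer one.

5. Separate the products on a 1.5% agarose gel. Score 650 bp alone as a noncarrier, both bands as a carrier, and 350 bp alone as a homozygote. Repeat blank lanes before assigning them a genotype.

6. Tally the calls. With 120 embryos, you should see roughly 30 noncarriers, 60 carriers and 30 homozygotes, allowing for sampling variation.

Once the controls give their expected patterns, use these calls to group your staining results. You have no need to change alleles or look for a linked marker.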